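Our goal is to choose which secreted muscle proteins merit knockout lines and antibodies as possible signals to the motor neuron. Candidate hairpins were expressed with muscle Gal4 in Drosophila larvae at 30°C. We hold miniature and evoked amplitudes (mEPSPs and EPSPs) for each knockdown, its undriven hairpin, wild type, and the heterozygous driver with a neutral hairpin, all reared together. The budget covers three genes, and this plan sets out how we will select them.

A shortlist of lines whose quantal content differs from every control could omit the very genes we want. At 30°C, the driver alone can lower quantal size by around a third and raise content by around half. Removing a compensatory signal could then produce wild-type content and be scored as negative. A hasty list could also fund genes whose apparent failure comes from heat combined with weakened receptors.

1. We will estimate quantal content as mean EPSP over mean mEPSP, junction by junction.
2. We will first quantify the driver control's departure from wild type. Evidence for this effect is limited and does not cover RNAi, so we will use our measured offset.
3. Each knockdown's primary test will be against the driver control. Matching wild type will never exclude a line. Undriven hairpins will be compared with wild type to flag leak or insertion effects.
4. We will normalize quantal size and content to the driver control, giving m and q. Where m is reduced, q ≈ 1/m will count as full compensation, 1 < q < 1/m as partial, and q ≤ 1 as no additional compensation. The last two classes will advance.
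5. Lines with unchanged m and reduced q will also advance, labeled as either lost compensation or reduced baseline release.
6. Advancing lines and all controls will be reared again at 25°C, with knockdown measured. If both phenotype and knockdown disappear, the gene will remain unresolved, because cooling weakens Gal4.
7. We will confirm that a comparable receptor impairment is compensated under our conditions, and measure input resistance and bouton number, which heat can reduce.

Funding will go to at most three genes whose defects persist at 25°C and survive these checks. We will rank them by how far mq, the approximate EPSP relative to the driver control, falls below 1, taking its uncertainty into account.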